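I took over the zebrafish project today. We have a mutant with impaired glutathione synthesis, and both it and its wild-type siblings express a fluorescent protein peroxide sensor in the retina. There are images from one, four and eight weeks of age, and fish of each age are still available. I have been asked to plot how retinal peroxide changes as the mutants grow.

First I must prove that the sensor works in both genotypes at all three ages. I'll require fluorescence above sensorless retina and a response to added peroxide. Chronic redox disruption can extinguish sensors more than ageing does, so stressed mutants could look low in peroxide even beside their siblings. The evidence is slim and comes from flies, so I'll let these checks decide. I'll plot only ages where both groups pass and tally dark retinas as unmeasurable. For older fish, I'll also stain sections for 4-hydroxynonenal, which reveals lipid damage without any sensor.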